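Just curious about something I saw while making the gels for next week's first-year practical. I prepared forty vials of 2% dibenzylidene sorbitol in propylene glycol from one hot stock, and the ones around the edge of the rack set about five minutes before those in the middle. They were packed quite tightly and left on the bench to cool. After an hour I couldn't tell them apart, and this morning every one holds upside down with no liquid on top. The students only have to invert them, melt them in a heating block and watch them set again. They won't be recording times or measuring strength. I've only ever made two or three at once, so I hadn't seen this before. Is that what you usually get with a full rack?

Yes, that's normal for a packed rack. The outer vials lose heat to the room while the middle ones keep each other warm, so the edges reach their setting temperature first. All forty hold upside down with no free liquid, so they're ready for the practical.

Keep them capped until next week, as propylene glycol absorbs moisture. On the day, have the students stand their melted vials apart so they reset sooner.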